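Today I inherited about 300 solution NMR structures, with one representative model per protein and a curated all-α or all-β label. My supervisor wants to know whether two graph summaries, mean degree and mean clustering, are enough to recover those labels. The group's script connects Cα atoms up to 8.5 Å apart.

One run at 8.5 Å could wrongly condemn the summaries, because that reach creates triangles in sheets and helices alike. I will scan 5.0–8.5 Å, in tenths below 6 Å, with chain neighbours retained. I expect separation near 5.5 Å, where triangles are mostly helical, and collapse by 5.0 Å. At each setting I will fit a logistic regression on both summaries, choosing the setting from training proteins. My expectation rests on crystal structures, so I must confirm it on unseen NMR families and note the window's width.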